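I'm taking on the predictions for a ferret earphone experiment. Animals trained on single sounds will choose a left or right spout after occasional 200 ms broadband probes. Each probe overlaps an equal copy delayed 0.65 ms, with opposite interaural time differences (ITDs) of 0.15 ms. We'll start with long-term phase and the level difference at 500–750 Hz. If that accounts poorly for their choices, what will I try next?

Before blaming the animals, I should ask how representative those numbers are. A rippled profile gives opposite answers depending on where it is sampled. Similarly, equal and opposite episodes vanish from an average, though a system that responds mostly to one kind would still be pushed.

Our ripples come from adding the copies. The lead-side ear has a notch at 625 Hz, inside our window, and the lag-side ear has one at 1 kHz, outside it. We would predict lagward choices, and might dismiss leadward ones as poor performance.

Human listeners follow the lag when level differences agree across frequency, with delay equal to ITD. When the differences alternate, they follow the lead despite that low window. The overlap favors the lead too, even with neutral long-term phase, plausibly because timing is emphasized on the upswings of each band's envelope. With another species and another ITD, this is a suspicion to test.

I'll replace the single window with a full-spectrum plot and add probes at a 0.15 ms delay, where the lag-side ear is never weaker. A humanlike pattern would be lag choices there and lead choices at 0.65 ms. I'll also run independent-noise probes at 0.65 ms and subtract those responses from the identical-noise ones. If the overlap helps the lead in ferrets, a leadward difference should remain.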